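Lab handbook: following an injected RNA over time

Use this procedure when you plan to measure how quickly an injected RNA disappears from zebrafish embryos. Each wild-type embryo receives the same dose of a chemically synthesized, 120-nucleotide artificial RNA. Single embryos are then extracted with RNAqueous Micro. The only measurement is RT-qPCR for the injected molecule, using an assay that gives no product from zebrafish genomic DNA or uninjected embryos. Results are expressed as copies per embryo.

Use the standard extraction for this experiment. RNAqueous RNA from one or two embryos retains genomic DNA after the kit's DNase, which is a concern when primers can amplify that DNA along with cDNA. This assay gives no product from the fish genome, and chemical synthesis brings no DNA template with it. There is no need for a different kit, a second digest or a genomic repeat assay.

1. Collect several embryos immediately after injection and at each later time. The first group defines the starting amount, and the replicates capture variation in the injected dose.
2. Place each embryo in its own tube, remove the medium and homogenize promptly in lysis solution. Rapid lysis stops further degradation, so the sample represents the recorded time.
3. Extract according to the kit instructions, using the binding conditions for recovering short RNAs. Keep the elution volume constant so that samples are directly comparable.
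4. Reverse transcribe the same volume of every eluate. The result is reported per embryo, so each reaction should represent the same fraction of an embryo.
5. Prepare standards by adding known amounts of the synthetic RNA to lysates of uninjected embryos, and process them in the same way. This accounts for losses during extraction and reverse transcription.
6. Run samples, standards and the usual water blank in replicate qPCR wells. Replicates expose pipetting errors, and the blank shows whether the reagents are contaminated.
7. Convert each Cq to copies per embryo from the standard curve. Use values within its range, since that is where the conversion is calibrated.
8. Plot the natural logarithm of copy number against time. Where the points follow a straight line, the negative of its slope is the decay constant, k.

Report the time course and, for that interval, the half-life calculated as ln(2)/k.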